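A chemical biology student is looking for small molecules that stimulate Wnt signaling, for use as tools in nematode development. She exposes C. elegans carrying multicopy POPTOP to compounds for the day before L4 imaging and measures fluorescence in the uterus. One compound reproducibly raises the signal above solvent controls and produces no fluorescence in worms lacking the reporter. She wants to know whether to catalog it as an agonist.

**1. How does this fluorescence arise?**

POP-1 and its coactivator SYS-1 drive transcription from an array of TCF sites. Natural targets turn on as the nuclear POP-1/SYS-1 ratio drops, helped by LIT-1-driven export. In the L4 gonad, though, the array can brighten as nuclear POP-1 increases. That relationship is only a correlation.

**2. Why is brightening insufficient to identify an agonist?**

Losing the activator LIT-1 raises the signal roughly two- to threefold, so a compound that blocked export could look like a stimulant. Because laboratories report mixed outcomes, she should check the direction herself, comparing temperature-sensitive lit-1 mutants with controls after a final-day shift.

**3. What should decide the catalog entry?**

She should image uterine GFP::POP-1 in treated animals, then count seam cells after exposure spanning the larval divisions. More nuclear POP-1 together with fewer than 16 cells per side suggests that the compound may weaken signaling. Less nuclear POP-1 with extra seam cells would fit stimulation. Seam counts reflect the gonad only indirectly, and missing or conflicting evidence leaves the compound unclassified.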